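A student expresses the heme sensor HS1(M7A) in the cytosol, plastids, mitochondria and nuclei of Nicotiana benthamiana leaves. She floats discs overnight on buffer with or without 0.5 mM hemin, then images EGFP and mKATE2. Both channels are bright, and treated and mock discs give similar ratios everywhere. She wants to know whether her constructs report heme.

Her hemin bath lacked surfactant. Why might that matter?
Such baths can leave even cytosolic ratios unchanged, probably through poor uptake, so her constructs may work.

What should she apply instead?
She should raise heme with 0.5–2 mM 5-aminolevulinic acid in darkness and separately lower it with 125–500 µM gabaculine, each for 24 hours.

What should she expect?
EGFP/mKATE2 should fall and rise, respectively, in cytosol, plastids and mitochondria, while nuclei barely respond. Results vary between labs, so she should check by running all three treatments against mocks.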